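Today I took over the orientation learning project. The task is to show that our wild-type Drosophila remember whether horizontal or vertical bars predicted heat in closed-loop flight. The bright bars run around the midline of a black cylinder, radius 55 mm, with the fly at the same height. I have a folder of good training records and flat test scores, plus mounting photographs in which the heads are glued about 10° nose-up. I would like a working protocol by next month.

Where do these bars land on the eye? Frontal retinal elevation is roughly bar elevation minus upward head pitch, so I get 0° − 10° = −10°. With a black surround, that is a position where memory can vanish. The good training records do not reassure me, because flies can dodge heat and distinguish patterns there without showing any later preference.

I want the centers near +20° on the retina. Leveling the heads only gets me to zero, so I must also lift the bars by 55 × tan(20°), about 20 mm. I will inspect every mount through a scaled eyepiece with the clamp held as in the simulator.

For orientation, the advantage of +20° is only a trend, so I need my own pilot. I will use six independent groups, one every 10° from −20° to +30°. My criterion will be safe minus punished time, divided by total time, after the heat stops. I will run a Kruskal-Wallis test across groups and repeat the favored setting with new flies before writing it into the protocol.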